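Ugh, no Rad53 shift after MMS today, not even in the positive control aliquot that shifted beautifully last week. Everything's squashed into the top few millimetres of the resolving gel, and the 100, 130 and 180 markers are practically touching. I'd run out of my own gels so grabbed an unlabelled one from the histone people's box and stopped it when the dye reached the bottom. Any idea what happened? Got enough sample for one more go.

You almost certainly grabbed a high-percentage gel, probably 15% or more. Rad53 is about 92 kDa and barely enters those, so the shifted forms stay together. The bunched markers and failed control both fit, and your samples are probably fine.

1. Pour an 8% gel, or use last week's exact recipe.
2. Load the positive control beside an untreated sample. If you have spare control, test that before committing the rest.
3. Ignore the dye and run until the 70 kDa marker nears the bottom, with 100 and 130 well separated.
4. Transfer as you did last week.

If the control shifts but today's samples don't, repeat the treatment with fresh MMS (0.03% for 90 minutes) and harvest straight into TCA.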